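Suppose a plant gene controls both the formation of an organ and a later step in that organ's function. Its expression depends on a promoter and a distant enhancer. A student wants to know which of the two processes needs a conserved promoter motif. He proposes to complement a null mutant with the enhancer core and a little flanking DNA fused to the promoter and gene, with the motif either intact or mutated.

**Question 1. If the intact construct rescues and the mutated one makes no organs, has he shown that the motif is essential?**

No. He has shown that this construct needs it. A shortened enhancer can be sufficient for rescue while leaving a process dependent on a motif that a longer fragment can do without. The *NIN* gene in *Lotus japonicus nin-2* hairy roots illustrates this. Nodules still develop when the motif PACE is mutated if the construct carries 5 kb of the cytokinin-element enhancer. With 1 kb they look to be lost, although the support for that is visual and not numerical. How far this extends to other genes or species remains unsettled, so he must check his own.

**Question 2. What experiment should he do?**

Most importantly, he should add a long enhancer fragment with generous native flanks on both sides. He then builds four constructs: short with the motif intact, short with it mutated, long with it intact, and long with it mutated. The promoter and coding sequence stay the same. He transforms all four into the null mutant in one batch, so that length is not confused with growing conditions, and confirms that both intact versions rescue. Finally, he counts all organs and separately counts those that complete the later step. Separate scores matter because processes can respond differently. In Lotus, mutating PACE removes all or nearly all root hair infection threads at either length.

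**Question 3. How should he read the outcome?**

He should take one process at a time. Where the lengths agree, the short fragment is adequate for that comparison, but any requirement needs confirming at the native locus. Deleting native PACE, for example, only reduces infection threads. Where a process disappears with the short mutated construct alone, he should work with the long fragment and decline to call the motif essential for it.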